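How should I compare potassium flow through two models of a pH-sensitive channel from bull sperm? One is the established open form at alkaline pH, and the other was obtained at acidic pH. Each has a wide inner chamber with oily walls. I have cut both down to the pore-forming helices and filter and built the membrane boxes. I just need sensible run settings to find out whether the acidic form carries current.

Above all, switch off protein position restraints after equilibration. Leaving them on seems prudent for a cut-down model, but it favours conduction. An oily chamber may need a small inward backbone movement before it dries enough to block ions, and side-chain motion cannot substitute.

For each model, minimize and run about 50 ns with the backbone held. Release everything for at least 200 ns at 0 mV, waiting for plateaus in chamber water, helix spacing, lining orientations and hinge hydrogen bonds. Follow with five to ten unrestrained microsecond runs in 1 M KCl, with a field equal to 300 mV divided by box height. Multiply net crossings by the elementary charge and divide by time to get current.

Look for a large fall in both hydration and current relative to the alkaline form. Complete emptying is unnecessary. Distrust drying if lipids have crept in, subunits separate, the control also shrinks, or the contraction is large or unrepeatable. Experience across channel families is limited, so consider restrained repeats to see what release changes in yours.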